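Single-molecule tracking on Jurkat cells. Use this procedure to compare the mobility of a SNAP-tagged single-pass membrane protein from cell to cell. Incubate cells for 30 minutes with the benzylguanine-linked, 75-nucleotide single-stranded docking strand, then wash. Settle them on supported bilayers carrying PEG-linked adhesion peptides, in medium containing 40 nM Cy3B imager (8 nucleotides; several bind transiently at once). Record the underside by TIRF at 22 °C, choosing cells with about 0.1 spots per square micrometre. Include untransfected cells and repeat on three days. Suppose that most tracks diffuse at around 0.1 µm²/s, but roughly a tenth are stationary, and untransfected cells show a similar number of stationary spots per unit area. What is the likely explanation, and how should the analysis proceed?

Let's start with what makes a spot. The camera sees Cy3B that stays in one place within the evanescent field long enough to stand out from free imager. A docking strand on our protein does that, but so does one stuck to a bilayer defect or adsorbed debris, as can a stuck imager. Because imagers keep exchanging, a stranded docking strand can give a very persistent spot.

If our protein had no immobile population at all, we would still see those spots, at about the same density with or without transfection. That is just what we have, at roughly 0.01 per square micrometre in each case.

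Could the long DNA be snagging real proteins under the cell? That would add stationary spots specifically in transfected cells, and we see no such excess. Could it slow the moving ones? The membrane is roughly a hundred or more times as viscous as the medium, so a flexible strand this size adds little fluid drag, and the PEG-linked attachment should help leave room for it. A value of 0.1 µm²/s is reasonable for a single-pass protein in a cell at 22 °C. Substantial slowing is unlikely, and every cell carries the same label.

We should therefore read the stationary tenth as nonspecific background, most likely adsorbed docking strands. We use the untransfected cells and our localisation precision to define stationary tracks, then exclude them by one fixed rule or fit them as a separate component. We calculate diffusion from the mobile tracks for each cell, allowing for localisation error and motion blur, and compare cells across the three days. We report the stationary densities for both samples, noting that a small truly immobile population could lie within their uncertainty, and we do not claim that 10% of the protein is immobile.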